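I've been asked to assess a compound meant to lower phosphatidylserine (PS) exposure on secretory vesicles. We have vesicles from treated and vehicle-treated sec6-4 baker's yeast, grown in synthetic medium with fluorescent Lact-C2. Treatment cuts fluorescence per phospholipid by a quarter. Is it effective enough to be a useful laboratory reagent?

That quarter could be most of the available range. Even without PS, vesicles can give perhaps two-thirds of the normal signal in synthetic medium. The figure is tentative and medium-dependent, so I need our own.

I'll repeat the experiment alongside PS-free sec6-4 cho1Δ cells carrying the probe, using one medium with 1 mM ethanolamine throughout. From fluorescence per phospholipid, I'll estimate remaining exposure as (treated − cho1Δ) / (vehicle − cho1Δ). If the controls separate clearly and treated vesicles match cho1Δ, the compound leaves no detectable exposed PS.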